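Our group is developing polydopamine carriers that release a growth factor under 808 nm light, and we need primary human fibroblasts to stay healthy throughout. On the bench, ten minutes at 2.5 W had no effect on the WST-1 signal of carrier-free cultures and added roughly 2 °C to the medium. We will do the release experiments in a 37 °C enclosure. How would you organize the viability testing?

Your fibroblasts may tolerate only about 0.5–0.8 W in the enclosure, so plan on 2.5 W injuring them. Adding the bench warming to 37 °C can hide that risk, perhaps because the illuminated layer runs hotter than the medium. My range is extrapolated from sparse tumor-cell evidence and needs checking. Under final enclosure conditions, give carrier-free cultures 0, 0.25, 0.5, 0.75, 1 and 1.25 W. Measure WST-1 and cell numbers after 24 hours against the 0 W wells. Develop release at a power below the earliest reduction.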